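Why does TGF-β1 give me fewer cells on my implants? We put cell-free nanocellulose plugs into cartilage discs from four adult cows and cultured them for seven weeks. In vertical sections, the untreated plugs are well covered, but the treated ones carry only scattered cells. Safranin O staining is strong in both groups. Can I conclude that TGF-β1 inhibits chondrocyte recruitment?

First grade articular surface erosion, blind, in every section you counted, from 0 (smooth) through 1 (lamina splendens missing) and 2 (moderately eroded) to 3 (surface gone). Loosening matrix appears to free chondrocytes even while safranin O stays strong, so your controls may simply be deteriorating faster.

Report the raw comparison and one between similarly eroded discs. If treated discs are smoother, protection could explain their low counts. If grades barely overlap, attraction and release cannot be separated.

Findings differ between labs and matching is untested, so check whether counts follow erosion in your four cows.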